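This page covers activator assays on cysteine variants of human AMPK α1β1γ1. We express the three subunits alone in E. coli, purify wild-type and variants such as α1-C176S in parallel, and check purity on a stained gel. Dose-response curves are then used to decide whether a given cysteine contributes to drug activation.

Match β1-Ser108 phosphorylation before comparing curves.

1. Blot for pSer108 and total β1. Despite identical handling, expect wild-type to be roughly half phosphorylated and C176S blank. Evidence is limited, so check each preparation.
2. Keep a blank mutant and test A-769662 plus AMP, which should still activate it. Drug alone works poorly because its pocket needs pSer108 for stability.
3. Dephosphorylate both proteins, or incubate both with CaMKK2 and MgATP until pThr172 and pSer108 plateau. Otherwise, a missing phosphate could be mistaken for a direct role of the cysteine.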